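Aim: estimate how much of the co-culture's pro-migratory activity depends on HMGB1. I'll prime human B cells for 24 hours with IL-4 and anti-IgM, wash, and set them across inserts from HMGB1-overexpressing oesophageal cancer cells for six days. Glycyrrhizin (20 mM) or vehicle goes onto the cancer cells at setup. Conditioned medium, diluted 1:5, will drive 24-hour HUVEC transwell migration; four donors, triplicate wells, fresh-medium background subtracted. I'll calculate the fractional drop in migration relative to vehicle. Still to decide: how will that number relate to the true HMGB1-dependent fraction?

The fractional drop equals the HMGB1-dependent fraction only if glycyrrhizin blocks HMGB1 fully and does little else, so the dose matters most. At 20 mM you have about 16 g/L of an amphiphilic saponin, far above the tens to hundreds of micromolar usually used against HMGB1. It aggregates, perturbs membranes and can acidify or gel the medium. It also crosses the insert, so six days will probably injure both the cancer cells and the B cells, reducing secretion of many migratory factors.

Carryover compounds this. Diluting 1:5 leaves up to 4 mM on the HUVECs for 24 hours, probably enough to impair migration directly. Subtracting drug-free fresh medium won't correct that. Incomplete blockade, or HMGB1 released by dying cells, could pull the other way, but is unlikely to offset such broad suppression.

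Expect your number to overestimate the HMGB1-dependent fraction, possibly approaching or exceeding 100% if migration falls below background, even if HMGB1 contributes little. Titrate roughly 50–500 µM, checking viability in all three cell types. Add matched glycyrrhizin to vehicle-conditioned medium at harvest, and test it against VEGF-driven migration to expose nonspecific inhibition. Confirm the fraction with HMGB1 knockdown or a neutralizing antibody.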